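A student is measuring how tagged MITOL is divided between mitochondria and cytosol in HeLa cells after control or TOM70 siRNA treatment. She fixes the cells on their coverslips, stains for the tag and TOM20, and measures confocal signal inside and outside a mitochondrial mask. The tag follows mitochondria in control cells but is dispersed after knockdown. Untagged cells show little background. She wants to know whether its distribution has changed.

Question 1: When can apparently cytosolic MITOL be misleading?

Answer: It can detach from mitochondria during detergent-free fractionation, possibly because p97/VCP keeps extracting it in the homogenate.

Question 2: Could that process explain her observation?

Answer: No. Her cells were fixed intact and never homogenized, so there was no opportunity for release in a lysate and no reason to add a p97 inhibitor.

Question 3: How should she proceed?

Answer: She should subtract background, divide masked signal by whole-cell signal, and compare conditions across independent experiments. A consistent decrease supports real redistribution.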